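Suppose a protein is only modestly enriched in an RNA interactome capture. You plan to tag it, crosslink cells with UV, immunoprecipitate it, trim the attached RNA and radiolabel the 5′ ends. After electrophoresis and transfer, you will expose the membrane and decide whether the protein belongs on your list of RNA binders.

**1. The usual test is to look for label at the main band and dismiss the rest as contamination. What can this miss?**

A minor, slower form of the protein can carry the label while the main band stays blank. Fission yeast Cyp4 behaves this way, although unquantified gels of one protein cannot tell us how widespread the pattern is.

**2. How should you assign the signal?**

Include untagged and no-UV controls, and probe the radioactive membrane itself for the tag. Score every tag-reactive band separately, accepting label that lies at or just above it and is absent from both controls. Estimate each form's abundance from no-UV input, since immunoprecipitation can enrich a minor form and crosslinking may stabilize it.

If a minor form is labeled, compare cells lysed directly in denaturant with a time course of ordinary lysate. This matters most for faster bands, because fragments made after lysis can carry most of the label. The no-UV sample cannot settle the question, as it also undergoes lysis.

To connect the form to the capture result, repeat the assay in a mutant or condition that raises the protein's enrichment. Look for its input level and label to rise together. This is only a correlation, because RNA availability may also change.

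**3. What should you conclude?**

If the label matches no tagged species, repurify under denaturing conditions to test for a co-purifying protein. If the labeled form builds up in lysate, regard it as a probable handling artifact, keep the protein as a candidate, and try protease inhibitors or a tag at the other end.

If it is tag-reactive, labeled only after UV and present on direct denaturing lysis, keep the hit. Do not call the main form inactive, since its RNA may just label poorly. Report a candidate RNA-binding subpopulation and identify the species.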